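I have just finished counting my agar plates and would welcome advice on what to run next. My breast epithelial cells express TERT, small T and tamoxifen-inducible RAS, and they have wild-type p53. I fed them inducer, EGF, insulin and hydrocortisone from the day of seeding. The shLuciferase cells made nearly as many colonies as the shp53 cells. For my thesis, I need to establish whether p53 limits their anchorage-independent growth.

Counts like these can arise when constant EGF, insulin and hydrocortisone let p53-intact cells grow in agar, masking the benefit of knockdown. Wash both lines and replate with those supplements absent from both layers and the overlay, but with RAS induced. Restore all three on day 3, feed as usual with inducer, and count at about three weeks. Control colonies should fall well below knockdown colonies. The timing comes from one cell system, so run continuously supplemented wells alongside. Mention the deprivation in your thesis, because stress tolerance may contribute.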